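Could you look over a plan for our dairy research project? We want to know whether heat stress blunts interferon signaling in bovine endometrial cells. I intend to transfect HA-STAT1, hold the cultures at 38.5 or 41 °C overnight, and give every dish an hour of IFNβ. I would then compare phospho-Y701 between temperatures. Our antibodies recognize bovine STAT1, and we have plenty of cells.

Every dish in your design gets both extra STAT1 and interferon, so you cannot tell how much of the band the interferon causes. Overexpressed STAT1 can become phosphorylated with no interferon added, even in the absence of the receptor subunit IFNAR1. Matching bands could therefore conceal a real effect of heat. Whether bovine cells do this is an open question, as it is known only qualitatively, in one mouse fibroblast setting, and tagged STAT1 works well in some human lines.

1. Make untransfected cells the main experiment, since your antibodies can detect their own STAT1.
2. At each temperature, harvest dishes with and without the hour of IFNβ.
3. Probe for phospho-Y701 and total STAT1, because a loss of protein would also weaken the phosphorylated band.
4. If you later need HA-STAT1, try it in responsive cells at 38.5 °C beside an empty vector. Keep it only if it is nearly silent at rest and clearly induced.

For the heat question, draw your conclusion from the untransfected dishes.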